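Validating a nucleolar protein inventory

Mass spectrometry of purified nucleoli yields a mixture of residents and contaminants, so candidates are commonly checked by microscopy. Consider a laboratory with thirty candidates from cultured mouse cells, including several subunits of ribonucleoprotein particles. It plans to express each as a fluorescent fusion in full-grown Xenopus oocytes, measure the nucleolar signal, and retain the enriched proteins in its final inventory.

This screen can support a candidate, but a negative result cannot eliminate one. The fusion must join nucleoli that formed before it was made, and it may find its binding sites held by proteins that seldom leave. Even partners differ: Gar1 and Nhp2 accumulate in oocytes, whereas the equally genuine residents Dkc1 and Nop10 do not detectably do so.

Mark the candidates that belong to stable, early-assembling cores, and test these in embryos as well. Include fibrillarin as a positive control. For every fusion, calculate the background-corrected ratio of nucleolar to nucleoplasmic fluorescence in unwashed nuclei. Classify intact, nuclear fusions scoring near or below one in oocytes as unresolved.

Retest those constructs by injecting 100–500 pg of mRNA into one- or two-cell embryos, using the lowest clearly visible dose, and imaging after gastrulation. Dividing cells continually assemble new complexes, which probably explains why Dkc1 accumulates there. The same outcome is not established for other core subunits, so check remaining negatives by staining the endogenous protein in mouse cells before discarding them.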